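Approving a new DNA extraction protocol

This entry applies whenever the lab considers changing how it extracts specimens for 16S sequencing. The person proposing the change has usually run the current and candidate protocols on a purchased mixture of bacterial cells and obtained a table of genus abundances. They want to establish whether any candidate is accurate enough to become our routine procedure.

1. Run every protocol in duplicate on whole-cell mocks from two suppliers, because a product can miss its label for reasons of its own. ATCC's 20-strain mix may read about one-third *Bacillus* instead of roughly 6%.
2. Compare profiles with expectations weighted by 16S copy number, since reads count genes.
3. When all protocols badly skew one mock similarly yet recover the other, record it without scoring it. Tuning lysis to its label could bias real specimens.
4. Check the outlying genus by qPCR where possible, since this behavior is poorly characterized.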